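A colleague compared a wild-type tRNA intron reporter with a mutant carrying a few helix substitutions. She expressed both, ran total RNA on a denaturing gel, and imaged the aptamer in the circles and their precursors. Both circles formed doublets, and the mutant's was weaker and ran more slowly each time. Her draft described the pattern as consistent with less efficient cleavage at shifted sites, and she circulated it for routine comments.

The claim about shifted sites should come out. Even softened by "consistent with," it steers readers toward an explanation she has not tested. Circular RNA can remain partly folded on a urea gel, allowing substitutions to change mobility at constant length. Repeating the gel does not help, because a difference in shape would repeat too. Nor do the doublets establish alternative sites, since circles with a single junction sequence can split into two bands. At present she can state only that the mutant runs more slowly for reasons not yet determined.

The essential addition is junction sequence. She should first predict both circles under normal cleavage, including any substitutions carried into them. She should then reverse transcribe the RNAs and perform PCR with divergent primers, checking for the ladder of circle-length repeats that supports a circular template. The sequenced junctions must be aligned to the appropriate precursors. Retained exon bases or lost intron bases would show altered boundaries. Several clones, or each band individually, should be read so that a minority product is not overlooked.

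The efficiency claim needs its own support. She should divide circle signal by the sum of circle and precursor signals within each lane, across biological replicates. Comparing both species with a loading control will help reveal precursor instability, which raises the fraction artificially. She should also run precursors made in vitro and stain them first with aptamer dye, then for total RNA. If the mutant has a lower ratio of aptamer to total signal, misfolding may be confounding her estimate.

If the junctions agree, the revision should say that no splice-site change was detected and name conformation or modification as the main candidates. Neither would be proven. Little is known about how common or how large these shifts are, so any other shifted mutant will need its own sequencing.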